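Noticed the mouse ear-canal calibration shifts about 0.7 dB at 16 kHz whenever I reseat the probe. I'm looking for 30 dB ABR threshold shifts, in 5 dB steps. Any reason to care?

No. A 0.7 dB change at 16 kHz is ordinary reseating variation, well below your 5 dB steps and negligible against a 30 dB shift. Keep calibrating after each placement and carry on. If you ever see a jump of several dB, check the seal and look for wax in the probe tip before recording.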